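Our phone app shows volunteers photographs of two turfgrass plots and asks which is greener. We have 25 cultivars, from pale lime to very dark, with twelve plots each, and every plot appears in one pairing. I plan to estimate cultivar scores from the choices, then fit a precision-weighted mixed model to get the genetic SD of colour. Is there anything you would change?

I would add plots. Your darkest and palest cultivars will rarely be upset, so their scores will carry huge variances and negligible weight, pulling the SD down. Dropping them also narrows it.

Aim for about 30 plots each if genetic SD is below twice residual SD, and possibly over 100 otherwise. Those figures come from rankings of three, so simulate your pairings, including SDs larger than you estimate, and rerun both fits to find adequate replication. Until then, report only the order of greenness.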